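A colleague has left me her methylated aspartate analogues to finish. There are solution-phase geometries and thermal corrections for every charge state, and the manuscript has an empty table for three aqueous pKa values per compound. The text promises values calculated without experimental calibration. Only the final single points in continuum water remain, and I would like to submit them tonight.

Rushing these through IEF-PCM/UAKS could leave my table about two units high. These anions leak density outside the cavity, so I want D-PCM with escaped-charge compensation; uncompensated D-PCM gains me nothing. I'll use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`, staying at M06-2X/6-311++G** because bigger bases usually hurt. Water and hydronium get identical treatment. Proton transfer to water then gives pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). Side chains may still miss by three units, and the evidence is limited, so I'll check aspartate first.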